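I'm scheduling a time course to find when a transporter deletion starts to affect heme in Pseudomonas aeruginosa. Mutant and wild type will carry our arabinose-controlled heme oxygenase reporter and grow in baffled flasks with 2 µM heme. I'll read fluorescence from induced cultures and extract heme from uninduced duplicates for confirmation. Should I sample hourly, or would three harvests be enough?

Before choosing times, notice that your measurement and its confirmation both come from cells fitted with the same reporter. Anything that engages a working part of a cell may change how it works, and that change stays invisible if no group goes without. In fly pupae, the actin label GMA-GFP alters the speed of migrating fat cells while their images look normal. Seeing this takes tracking nuclei in animals with and without the label.

Here the reporter breaks down heme, and uninduced cells still make some of it. This may be why a transporter mutant can look depleted by fluorescence and chemistry, even without arabinose, yet hold more heme than wild type once the construct is gone. Other mutants keep their direction, so I can't predict yours. Hourly sampling might simply date the onset of an interaction between deletion and sensor.

Take three harvests, and spend the saved effort on empty-vector cultures of both genotypes, because your uninduced duplicates are not sensor-free. Run the induced, uninduced and empty-vector pairs on the same day in the same medium. At each harvest, measure heme chemically per unit biomass and calculate R, mutant divided by wild type. Estimate log(R with sensor) minus log(R without), with a confidence interval from biological replicates. A clear departure from zero means the construct matters. Then add closer time points wherever the sensor-free R begins to move away from one.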